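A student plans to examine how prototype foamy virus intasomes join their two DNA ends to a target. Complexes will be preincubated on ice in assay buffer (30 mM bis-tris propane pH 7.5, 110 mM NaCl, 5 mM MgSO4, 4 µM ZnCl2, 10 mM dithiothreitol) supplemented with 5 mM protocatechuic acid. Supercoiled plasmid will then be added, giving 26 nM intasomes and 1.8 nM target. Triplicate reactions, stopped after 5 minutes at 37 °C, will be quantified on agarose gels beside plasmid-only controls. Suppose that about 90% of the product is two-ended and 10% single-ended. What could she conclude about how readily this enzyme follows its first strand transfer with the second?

Let's draw the products first. One strand transfer leaves a tagged, relaxed circle, while two from the same intasome give a linear molecule. The ratio tells us how often the first joining is followed by the second, provided that the additive and repeated attacks do not distort it.

Could protocatechuic acid starve the active sites of magnesium? Both are at 5 mM, so we should check. However, its catechol groups are mostly protonated at this pH, and its carboxylate binds magnesium weakly, so millimolar free metal should remain. Even added as the free acid, it would lower the pH of 30 mM buffer by only roughly 0.3 to 0.4 units. Neither effect should transform the ratio. The preincubation also contains no plasmid, so it gives the joining reaction no head start.

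Next we set 26 nM intasome against 1.8 nM plasmid, about fourteen complexes per target. A later two-ended event could linearise a singly joined circle and hide it. With random attacks averaging one per plasmid, an observed 10% single-ended product would correspond to roughly 16% of events. We would need around four or five attacks per plasmid to conceal a true half. That would consume almost all the supercoiled DNA and turn much of the linear band into a smear. A short reaction, incomplete intasome activity and the preference for supercoiled targets all work against this, and remaining supercoiled DNA with a discrete linear band would confirm it.

Finally, five minutes is long enough for a second transfer taking either a fraction of a second or many seconds, so we are measuring completion without timing it.

She can reasonably conclude that, under these conditions, the enzyme readily follows its first strand transfer with the second, completing roughly nine in ten detected events by five minutes. She cannot assign a rate to the second step or say that the two transfers are simultaneous.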